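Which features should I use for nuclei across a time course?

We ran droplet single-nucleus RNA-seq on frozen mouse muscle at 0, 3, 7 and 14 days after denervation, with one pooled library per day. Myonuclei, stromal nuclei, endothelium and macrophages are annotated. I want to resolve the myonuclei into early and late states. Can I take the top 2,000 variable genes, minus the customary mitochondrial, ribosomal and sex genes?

Use your other nuclei as a control first. Every day is also a separate library, so a technical spike on day 7 would pass for a transient state. In mouse droplet data, Cmss1 and Cdk8 can spike across a whole library, and your filters catch neither. List them for exclusion beside Gm42418 and Malat1, confirming the symbols in your reference.

Within each annotated population, compare each day with the others. Note genes that change more than twofold, in the same direction and the same library, in every population. Add the functionally unrelated ones to your list, but spare coordinated programs such as interferon signaling, which may be biological.

Now request 3,000 variable genes for the myonuclei, subtract the list, and scale and run PCA on the top 2,000 remaining. Keep all counts. Repeat without the subtraction and inspect loadings, markers and the mix of days in each cluster. These genes are suspect on observational grounds and may be harmless in your nuclei. Only replicate libraries will firmly distinguish time from batch.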